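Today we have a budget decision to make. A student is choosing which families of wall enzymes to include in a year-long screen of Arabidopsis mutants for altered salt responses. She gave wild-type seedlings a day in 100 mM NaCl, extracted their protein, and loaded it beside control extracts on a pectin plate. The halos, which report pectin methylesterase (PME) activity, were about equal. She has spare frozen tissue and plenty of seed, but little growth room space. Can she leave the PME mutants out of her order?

Keep those mutants on the order until she has put salt into the assay gel and examined the seedlings' walls. Salt appears to stimulate the PME a plant already has. Extraction replaces the ions around that enzyme, so her plate could show equal halos even if the activities in the plants were very different.

She should prepare at least three independent extracts in 500 mM KCl, because an NaCl buffer would give her controls the very salt under test. Potassium can affect PME too, so every well gets the same buffer volume.

Her gels need 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0. Separate gels receive water, 100 mM NaCl, or 100 mM NaNO₃, which asks whether chloride matters. Others receive 50 µM epigallocatechin gallate (EGCG) or 5 mM CaCl₂, each with and without NaCl. Both should lower activity.

Now for the step that matters most: every extract goes on every gel. She loads 5 µg protein per well, with boiled extract on each gel to reveal staining artifacts. After a night at 37°C, she stains with ruthenium red and compares halo areas within each extract. The base gel already holds about 100 mM sodium, so sizing the effect takes a dose series. Comparing treated and control extracts on plain gels separately measures extractable activity.

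For the walls, she boils 2–3 mg of alcohol-insoluble residue twice for an hour in 250 µL water, pools the supernatants, and spots 5 µg total sugar on nitrocellulose. Aliquots de-esterified with Na₂CO₃ at pH 11 are her controls. She probes with 2F4, backed by LM18 or JIM5, since LM19 and LM20 alone could miss the change.

If salt enlarges halos, extractable activity stays level, and walls show de-esterification that co-treating seedlings with EGCG or calcium reduces, PME belongs in her screen. Activation in the plant is still an inference, though, and she has identified no isoform or tissue, nor shown sodium specificity.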